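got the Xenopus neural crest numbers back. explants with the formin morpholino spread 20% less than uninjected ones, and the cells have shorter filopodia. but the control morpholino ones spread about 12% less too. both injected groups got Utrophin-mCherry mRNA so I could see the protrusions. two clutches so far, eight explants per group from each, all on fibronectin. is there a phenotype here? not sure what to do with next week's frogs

Not a convincing one yet. The relevant comparison is with the control morpholino, which leaves about 8 percentage points from two clutches. The shared 12% could come from injection, morpholino load or Utrophin-mCherry, which can perturb actin at high levels. The filopodia are more promising, provided they're shorter than in control morphants of similar brightness.

With next week's frogs I'd do this:

1. Split each clutch into uninjected, marker alone, marker plus control morpholino, and marker plus formin morpholino, matching doses and volumes. If marker alone slows spreading, suspect the mRNA or injection. If only adding control morpholino does, suspect morpholino load.
2. Halve the Utrophin mRNA, or use membrane GFP, which outlines filopodia without binding actin.
3. Aim for three clutches, with eight to ten stage-matched explants per group. Normalise spreading to starting area, measure filopodia blind, and compare paired clutch means.
4. Inject some siblings on one side and do a twist or sox10 in situ at migratory stages, since a modest effect on fibronectin can be clearer in the embryo.

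If the difference holds, confirm knockdown and rescue with morpholino-resistant formin mRNA, or reproduce it with CRISPR. Shorter filopodia with near-normal spreading would still be a real phenotype.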